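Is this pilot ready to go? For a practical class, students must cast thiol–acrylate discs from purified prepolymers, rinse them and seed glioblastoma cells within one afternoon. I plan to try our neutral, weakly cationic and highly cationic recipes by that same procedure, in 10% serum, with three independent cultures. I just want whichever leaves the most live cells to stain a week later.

You'll be ranking materials straight after curing, when leftovers may penalize some more than others. With these gels, rinsing alone can leave neutral and weakly charged recipes sparsely colonized, probably through leachable residues that strong charge compensates for. The ranking can then be mistaken for evidence that cells require charge.

That mistake needs a claim about the network itself, and you aren't making one. Your students have to seed on the afternoon they cast, so any inhibition in the pilot will also be present in class. How the recipes would perform after days of dialysis can't change your choice.

Run it as planned. Use the students' disc size, rinse and seeding density, count live cells on day 7, and adopt the recipe with the highest count under that preparation.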